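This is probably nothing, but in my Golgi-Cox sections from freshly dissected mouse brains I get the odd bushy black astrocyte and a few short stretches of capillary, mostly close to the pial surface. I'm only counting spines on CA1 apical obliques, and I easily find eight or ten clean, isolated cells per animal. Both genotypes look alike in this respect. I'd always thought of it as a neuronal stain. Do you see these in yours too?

That's normal, and nothing needs fixing. Golgi-Cox favours neurons but isn't specific to them, so occasional astrocytes and short lengths of vessel turn up in perfectly good preparations. They are common near the pial surface, where the solution arrives first and deposits tend to be heaviest.

Eight or ten clean, isolated CA1 cells per animal is a good yield, and with both genotypes looking alike there's no sign of a staining bias. I would keep the protocol exactly as it is, especially partway through a cohort.

When counting, just skip any stretch of oblique that is crossed by an astrocyte, vessel or precipitate, and apply that rule blind to genotype. A few segments of 20 to 30 µm per cell, at comparable distances from the soma, will serve well, with the mouse as your statistical unit. Carry on with the counts.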